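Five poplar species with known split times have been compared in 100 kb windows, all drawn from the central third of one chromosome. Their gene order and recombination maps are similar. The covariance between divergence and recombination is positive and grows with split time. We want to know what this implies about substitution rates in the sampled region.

Two lineages separated for time T add 2Tk substitutions to their ancestral differences, where k is substitution rate. Divergence's covariance with recombination r therefore changes with slope 2·Cov(k, r).

That slope can conceal a negative interior relationship when fast, highly recombining chromosome ends enter the sample. These windows all come from the central third, so no trimming is needed.

Fit all the windows and halve the slope. Its positive sign indicates faster substitution at higher recombination in this region. Findings elsewhere are mixed, so check yours by resampling the same blocks across pairs.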